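A bone marrow chimera made to locate a gene's effect can acquire a defect that the intact knockout lacks. Irradiated mice deficient in inducible nitric oxide synthase (iNOS) and given wild-type marrow fail to trap lymphocytes in lymph nodes draining a viral infection. Those nodes lack the normal rise in cell number, or swelling, and on day 4 hold far fewer antigen-specific CD8 T cells than those of all-wild-type chimeras. Intact knockouts show the opposite response, with about twice the wild-type number of specific cells on day 4, and their nodes appear to swell normally. The usual reading of the chimera, that host iNOS supports T cell proliferation, is therefore unsafe, because node counts reflect recruitment as well as division. Poor recruitment is a possible reason for the low counts, although weak priming could also explain them. Why trapping fails isn't established.

1. Include uninfected animals for every chimera type, and record total cells as well as specific cells from a fixed set of nodes. Pooling the six nodes that drain six injection sites on day 4 is a workable setup. Running unirradiated mice of both genotypes alongside is also sensible.

2. Check swelling before interpreting specific counts. Compare the infected-to-uninfected fold change in total node cells between knockout and wild-type hosts irradiated together and given the same wild-type marrow. A clearly smaller rise in knockout hosts means their specific counts cannot be read simply as expansion.

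3. Where swelling fails, report the contribution of host cells, including stroma, as unresolved. If you need to identify the responsible cell type, the first thing to try is cell-specific gene deletion without irradiation.

4. Compare the direction of each chimera's effect with that in intact knockouts, even when its nodes swell. Wild-type hosts given iNOS-deficient marrow trap lymphocytes yet also have strongly reduced specific responses, so swelling alone does not show that a chimera mirrors the intact mouse.

The trapping defect is known in iNOS-deficient hosts given two doses of 450 rad and two months to reconstitute, with transferred ovalbumin-specific (OT-I) CD8 T cells responding to subcutaneous infection with an ovalbumin-expressing virus. Whether it extends to other genes, stimuli or irradiation regimens isn't established. Reading specific counts as expansion is reasonable when nodes swell comparably and the chimeras are consistent with the intact phenotype. By default, build uninfected controls into every chimera group, and do not take low counts alone in irradiated knockout hosts as evidence that the gene promotes T cell proliferation.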